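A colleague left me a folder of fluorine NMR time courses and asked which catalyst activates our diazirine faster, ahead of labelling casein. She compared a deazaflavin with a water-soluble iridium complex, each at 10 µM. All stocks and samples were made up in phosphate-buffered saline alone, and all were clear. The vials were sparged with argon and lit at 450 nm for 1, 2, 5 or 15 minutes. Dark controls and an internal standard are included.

I should compare the time courses directly and rank the catalysts as they stand. A shared solvent would worry me if it were rich in DMSO, as often happens when someone needs to dissolve a hydrophobic iridium complex. Irradiated deazaflavin makes dimethyl sulfone from DMSO and decays faster, which makes it look unfairly weak. Here even the stocks were made in buffer, so there is no DMSO to oxidise. Both catalysts were dissolved in a medium close to the one we will use, and I have no reason to request another solvent series.

For each spectrum I'll divide the diazirine integral by the standard integral to get R, take R₀ from the matching dark control, and plot 100 × (1 − R/R₀) against time. The early points will tell me most if both reactions are finished by 15 minutes.

If deazaflavin is slower, I'll report it as slower under these conditions. We can then do the usual confirmation on casein in aerated buffer, since consuming probe does not guarantee strong labelling.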